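A protein can form bright foci in mildly heated yeast and still be missing from the pellet when the granules are spun down. Standard granule markers pellet normally, so nothing looks wrong. Its association probably breaks during lysis, since crosslinking the cells first brings it into the pellet.

What I take from this reading is that a separation reports only the contacts that withstand it, and sturdy controls cannot vouch for frail ones.

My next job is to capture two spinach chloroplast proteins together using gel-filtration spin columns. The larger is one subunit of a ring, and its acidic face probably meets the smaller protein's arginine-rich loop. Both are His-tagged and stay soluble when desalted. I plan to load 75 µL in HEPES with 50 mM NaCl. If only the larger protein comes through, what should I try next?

My spin corresponds to the lysis and pelleting, and the charged contact to the missing protein's hold on its foci. Salt would weaken that contact while the resin held back whatever let go, so I could wrongly abandon a real interaction. Unlike the yeast workers, I can protect it through the buffer alone.

In ordinary gel filtration, a biologically active complex can need about 5 mM NaCl and be mostly gone at 10 mM. That comes from one pair, and is only a suspicion for spin columns. I'll dialyse both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, equilibrate the resin likewise, and compare the mixture with each protein alone by SDS-PAGE. Losing free basic protein to the resin is acceptable. Since low salt also encourages spurious binding, I'll check any complex by native mass spectrometry near 5 mM ammonium acetate.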